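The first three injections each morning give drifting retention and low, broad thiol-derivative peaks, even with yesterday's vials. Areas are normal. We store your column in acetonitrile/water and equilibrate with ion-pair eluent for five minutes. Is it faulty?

Your column is very probably fine. Five minutes is too short to reload the ion-pair reagent that acetonitrile/water strips off, so your first three injections are finishing the equilibration. Normal areas suggest the derivatives are intact.

Tomorrow, flush with about 10% acetonitrile to avoid precipitating buffer, then run the eluent for 45 to 60 minutes at your usual flow and temperature. Start once two standard injections agree in retention within about 1%. A timed start saves waiting, or you can leave eluent running at 0.1 mL/min between consecutive days and reserve the storage solvent for longer breaks.

If drift remains, check that the oven has warmed up and the lines are primed with eluent. If peaks become broad all day, replace any guard cartridge and send us early and late chromatograms.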